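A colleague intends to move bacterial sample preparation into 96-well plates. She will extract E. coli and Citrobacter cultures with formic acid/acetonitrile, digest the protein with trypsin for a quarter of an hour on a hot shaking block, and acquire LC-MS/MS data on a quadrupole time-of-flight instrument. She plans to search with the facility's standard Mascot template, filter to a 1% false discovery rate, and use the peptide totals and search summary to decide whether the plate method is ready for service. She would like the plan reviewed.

The plan needs one major change, which is to compare missed-cleavage limits before accepting the template. If the template allows the usual two, any peptide with more uncut sites will go unscored. The summary will then describe only the better-cleaved part of the sample. She could approve a poor digest, or blame low totals on the instrument.

The potential loss is large. For E. coli, P. aeruginosa and S. enterica extracts given a brief, hot microwave digest, a limit of five typically returns two to three times as many peptides as two, and a limit of three still misses about a third. This applies to Orbitrap data searched with MiCId against a large multispecies database. Her heating block, instrument, software and second organism fall outside that range, so she should measure the effect as follows.

1. She should begin at five missed cleavages, set the upper mass to 6,000 Da, and confirm that long, highly charged peptides are eligible.
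2. She should make a histogram of all fragmented precursors, including those without a match, calculating neutral mass as charge × (m/z − 1.0073). Far more of the distribution lying above 3,000 Da than in a conventional digest points toward incomplete cleavage without establishing it. An average charge around 3+ is no assurance of a good digest.
3. Most importantly, she should search the same representative wells at two, three, four and five, with a 1% false discovery rate throughout and no other changes. Counts still growing at five call for a higher limit to be tried.
4. A large increase would show that cleavage is incomplete. She could then digest parallel aliquots under her current conditions and for 60 minutes at 50°C. The longer incubation is only a candidate remedy, so she needs both.

The plan can proceed with these additions. She should save the higher limit in the plate template if it brings substantially more peptides, and retain two if it does not.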